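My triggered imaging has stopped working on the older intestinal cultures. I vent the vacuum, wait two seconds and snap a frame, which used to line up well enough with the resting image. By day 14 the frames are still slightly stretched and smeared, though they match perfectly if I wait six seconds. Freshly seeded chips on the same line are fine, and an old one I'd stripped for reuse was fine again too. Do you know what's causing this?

My best bet is that the mature tissue itself is slowing the recoil. Thick intestinal epithelium is much softer than PDMS but can add substantial damping, so the chip takes longer to return to the same resting shape. That fits the fresh and stripped chips being fine, and the match at six seconds argues against permanent deformation.

The effect isn't consistent between labs, so check it against slowed fluid movement. Stretching changes the channel volumes, so medium has to move before the chip can return to rest. By day 14, mucus, villi and shed cells can narrow the channel and outlet, while the epithelium seals the pores that let pressure equalise.

To separate them, film a release on one old chip at ten or more frames per second and fit an exponential time constant, then repeat with both channels opened to short, wide reservoirs at equal height. Next, gently flush the apical channel with warm medium and film again. Improvement on opening implicates the external plumbing, so shorten and widen the outlets. Improvement on flushing implicates mucus or debris, so flush before imaging. If neither helps, try about 10 mM neutralised N-acetylcysteine on a spare to loosen adherent mucus. Lag that persists until you trypsinise that spare, with the pneumatics unchanged, points to the tissue. Track pore edges too, to see whether cells keep moving after the membrane stops. Also look for condensate in the vacuum chambers, which stripping might have cleared.

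For now, wait six to eight seconds at every culture age so images stay comparable, allowing at least five time constants for your oldest chips. If that disrupts the stretch regimen, pause only on imaging cycles.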